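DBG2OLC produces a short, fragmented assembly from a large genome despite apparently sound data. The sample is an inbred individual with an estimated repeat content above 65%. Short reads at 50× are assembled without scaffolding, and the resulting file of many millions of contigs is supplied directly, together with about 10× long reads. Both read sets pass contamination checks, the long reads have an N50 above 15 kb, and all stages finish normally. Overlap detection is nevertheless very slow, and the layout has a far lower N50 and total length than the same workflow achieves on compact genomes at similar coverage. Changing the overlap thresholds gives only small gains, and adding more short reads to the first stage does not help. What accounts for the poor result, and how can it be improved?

The likeliest cause is the unfiltered contig file. In a genome this repetitive, most of those millions of contigs are tiny fragments, collapsed repeats or errors. DBG2OLC represents each long read as a list of the contigs it matches, then finds overlaps through shared contigs. Repeat anchors link unrelated reads, which multiplies the comparisons and creates ambiguous branches that are broken or discarded. More short reads cannot resolve these repeats, and overlap thresholds act on the same poor anchors.

I would clean up the anchors first:

- Plot contig depth against length, using the assembler's values or mapping the short reads back. Find the single-copy band where long contigs cluster, which usually lies below your nominal 50× because of trimming and, if reported, k-mer depth. Keep roughly 0.5 to 1.5 times its central depth, adjusting from the plot.
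- Try minimum contig lengths of 300 bp, 500 bp and 1 kb. Expect to lose most contigs and a large share of their bases. The assembly can still grow, because the long reads carry that sequence. Check that most long reads still hit several contigs, since excessive filtering leaves them unanchored.
- Rerun each set in a fresh directory with LD 0, because previously compressed reads refer to the old contigs. Reasonable starting settings are k 17, KmerCovTh 2, MinOverlap 20, AdaptiveTh 0.001 and RemoveChimera 1. Retune these once the anchors are settled, and use the same filtered contigs for consensus.

The gain is hard to predict, so the quickest test is a run with the depth filter and a 300 bp cutoff, compared with an unfiltered run at identical settings. Faster overlap detection and a longer, more contiguous layout would support this diagnosis.

If too few useful contigs survive, rebuild them with a larger short-read k, comparing values from about 51 to 91 as read length and your assembler allow. Keep them unscaffolded, since false joins mislead the layout.

If the run speeds up but stays fragmented, long-read coverage is probably the remaining limit. At 10×, too few reads span long repeats with unique sequence on both sides. Try MaSuRCA on the existing data, or increase to about 30× and use Flye, or hifiasm for HiFi reads.

Compare the results using total length and NG50 with a fixed genome size, then check BUSCO and read support across joins after consensus and polishing, because N50 alone can reward misassemblies.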